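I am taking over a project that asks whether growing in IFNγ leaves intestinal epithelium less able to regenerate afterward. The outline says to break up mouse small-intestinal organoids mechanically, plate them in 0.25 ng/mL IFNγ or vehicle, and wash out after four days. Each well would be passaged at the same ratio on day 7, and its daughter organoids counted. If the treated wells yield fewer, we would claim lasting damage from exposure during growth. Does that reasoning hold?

The weak point is the first plating. Fragments that meet IFNγ within minutes of being broken up can establish in lower numbers, although they tolerate that dose later. A fixed split ratio would carry the shortfall into the next generation. I could end up claiming poor regeneration when I simply had fewer parent organoids.

A 90-minute wait avoids that initial loss under our conditions, and a full day fits the calendar just as well. I'll count the seeded fragments, leave them in normal medium for 24 hours, then give IFNγ or vehicle for four days. On day 6 I'll record viable counts and area, on day 7 I'll passage, and three days later I'll count daughters per replated fragment.

Stem cells matter to this claim too. Five days of IFNγ can lower the Lgr5-positive proportion in these cultures, and four days has not been shown to be safe, so I'll measure that proportion in parallel wells.

I won't run the outline as written. Treatment will start the day after seeding.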